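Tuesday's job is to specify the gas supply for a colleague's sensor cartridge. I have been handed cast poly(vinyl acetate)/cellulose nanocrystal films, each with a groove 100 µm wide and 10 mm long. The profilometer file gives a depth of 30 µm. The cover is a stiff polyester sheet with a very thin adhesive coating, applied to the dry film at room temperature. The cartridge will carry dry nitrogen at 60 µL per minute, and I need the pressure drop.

Can I trust a depth taken before the cover went on? I couldn't if these films were soaked and thermally bonded. That treatment removes half or more of the depth unless the film has first been pressed hot on its mold. But this cover goes on dry and unheated, and the gas is dry too. Nothing softens the composite, so its modulus stays in the gigapascal range. I'll use the films as cast and take 30 µm as the height.

The usual estimate is ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)]. My viscosity μ is 1.8 × 10⁻⁵ Pa·s, length L is 0.01 m, flow Q is 10⁻⁹ m³/s, width w is 10⁻⁴ m and height h is 3 × 10⁻⁵ m. That gives about 1 kPa, which is small enough against atmospheric pressure for me to ignore gas compression.

I'll specify a regulator covering a few kilopascals to allow for tubing. After covering the films, I'll compare inlet and outlet flow as my normal leak check.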